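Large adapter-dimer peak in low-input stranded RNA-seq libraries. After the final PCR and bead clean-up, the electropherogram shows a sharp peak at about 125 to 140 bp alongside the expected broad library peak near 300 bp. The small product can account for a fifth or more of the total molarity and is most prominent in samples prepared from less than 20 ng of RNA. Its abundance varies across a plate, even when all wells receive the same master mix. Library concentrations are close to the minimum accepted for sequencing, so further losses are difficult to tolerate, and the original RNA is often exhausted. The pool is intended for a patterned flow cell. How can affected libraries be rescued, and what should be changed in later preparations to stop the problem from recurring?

Pool the affected libraries, then repeat the bead clean-up, since pooling reduces losses from tiny samples. Dimers cluster preferentially on patterned flow cells, so aim for below about 0.5%.

1. Pool libraries with similar dimer levels, balancing them by the molarity of the 300 bp peak alone. Keep some in reserve.

2. Bring the pool to 50 µl, add 0.8× SPRI beads, wash twice with fresh 80% ethanol and elute in 15 µl without overdrying. Save the supernatant until you have checked the trace. A 20% dimer level often needs two rounds.

3. If dimer persists, select roughly 200 to 600 bp by gel or Pippin, accepting lower recovery.

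4. If yield is too low, run three or four PCR cycles with P5/P7 primers after removing the dimer, then clean again. Unique dual indexes make this safer in a pool. Requantify by qPCR and check the trace, because qPCR counts dimers too.

For later preparations, the main fix is less adapter, since scarce inserts leave it in excess. Below 20 ng, follow the kit's low-input dilution or titrate two-, five- and tenfold dilutions. Add adapter separately from the ligase mix, and do a second clean-up before PCR. Variation across the plate probably reflects RNA amount, quality or bead handling. Plot dimer fraction against input and well position, as row or edge patterns implicate pipetting or evaporation.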